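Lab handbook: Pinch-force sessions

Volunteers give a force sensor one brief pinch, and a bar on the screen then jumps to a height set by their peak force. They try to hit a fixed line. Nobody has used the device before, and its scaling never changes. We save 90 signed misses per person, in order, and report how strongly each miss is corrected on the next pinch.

The usual regression over all pinches understates correction, because large, same-signed misses made while learning the scaling dominate it. For each volunteer:

1. Fit an intercept-only bisquare regression to the last ten errors, since this resists stray pinches.
2. Add earlier trials singly through trial one, recording each 95% confidence interval's width.
3. Keep the narrowest window, because stable trials tend to tighten the interval and learning trials widen it.
4. Confirm its errors lie flat near zero, since some window always wins.
5. There, robustly regress e[t+1] − e[t] on e[t], with an intercept. Report the negated slope.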